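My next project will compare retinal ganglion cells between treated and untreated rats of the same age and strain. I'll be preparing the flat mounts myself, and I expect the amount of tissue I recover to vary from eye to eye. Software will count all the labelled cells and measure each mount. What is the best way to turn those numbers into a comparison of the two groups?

Most people divide each count by its own mount's area, but that does not correct for which tissue was recovered. The outer rat retina holds few ganglion cells per square millimetre, so recovering less of it pushes the average up.

Mark superior on each eye, superimpose the maps at the optic disc in that orientation, and close the relief cuts. Identify the area that appears in every preparation, and calculate each retina's density within it. Test the treatment on those values, and put the whole-mount densities in the adjoining column.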